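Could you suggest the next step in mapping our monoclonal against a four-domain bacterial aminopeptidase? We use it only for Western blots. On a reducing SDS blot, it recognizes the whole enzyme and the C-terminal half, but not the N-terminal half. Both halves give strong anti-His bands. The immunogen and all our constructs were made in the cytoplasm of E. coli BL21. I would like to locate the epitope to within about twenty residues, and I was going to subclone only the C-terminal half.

Go ahead with the C-terminal half.

Dropping a negative fragment is risky when an antibody recognizes glycans. A domain can then bind although the larger piece containing it does not, possibly because construct boundaries alter exposure or sugar processing. Your proteins come from ordinary BL21 cytoplasm, so they carry no N-glycans. You are also reading them unfolded, which leaves little opportunity for one domain to hide another. Since the tag confirms that the negative half reached the membrane, you can take that lane at face value.

1. Divide the positive half into three or four tagged pieces that overlap by about twenty residues.
2. Blot them beside the whole enzyme and an empty-vector lysate, checking each with anti-His.
3. Cover the reactive piece with 15-residue peptides offset by three residues, and test these by ELISA.
4. Preincubate the antibody with the best peptide and check that the full-length band fades. An unrelated peptide should leave it unchanged.

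The stretch shared by the reactive peptides gives you the core of the epitope.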